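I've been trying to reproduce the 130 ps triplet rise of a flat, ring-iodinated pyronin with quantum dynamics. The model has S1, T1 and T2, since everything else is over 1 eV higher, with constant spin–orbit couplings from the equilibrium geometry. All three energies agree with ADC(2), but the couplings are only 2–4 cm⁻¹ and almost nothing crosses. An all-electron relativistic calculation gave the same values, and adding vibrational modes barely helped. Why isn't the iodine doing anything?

Your model probably excludes the states through which iodine acts. In a planar dye, ππ* singlets and triplets couple weakly even with iodine attached. Out-of-plane motion mixes in higher iodine lone pair and σ* states, whose couplings of hundreds of cm⁻¹ can matter even 1 to 2 eV away. With constant couplings, extra modes can't capture this.

1. Recompute the couplings at 50 to 100 Wigner geometries. A large increase confirms the diagnosis.
2. Add coupling derivatives along out-of-plane modes, especially iodine wags and ring puckers, keeping wavefunction phases consistent.
3. Alternatively, include the strongly coupled higher states and their vibronic couplings explicitly, searching about 20 triplets. They can mediate crossing while barely being populated.

Either way, extend your ADC(2) check to these states. Iodine lone pair to π* excitations have charge transfer character, so functionals like B3LYP can put them too low and exaggerate the mixing.

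If the couplings stay small, check the S1–T2 gap, where 0.1 eV matters, and the measured triplet yield, since 130 ps reflects all S1 decay.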